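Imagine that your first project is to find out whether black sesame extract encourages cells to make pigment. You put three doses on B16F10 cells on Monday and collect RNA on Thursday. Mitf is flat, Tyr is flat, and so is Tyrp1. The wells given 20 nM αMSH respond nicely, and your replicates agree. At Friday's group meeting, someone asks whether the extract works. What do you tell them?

Tell them you need one more experiment. Think about an amplifier with no microphone plugged in. You can turn it up and still hear nothing. In skin, keratinocytes provide the input, including αMSH, and you left them out of the dish. If sesame is an amplifier, silence is just what you might get. And your positive control? It brought its own input.

So give the cells a whisper of hormone. Try doses around 0.2 nM, and keep the largest that produces no response. Don't shout, because fully stimulated cells may have little room to rise. Now repeat your sesame doses with and without that whisper, adding both together, and wait 72 hours. Compare sesame plus hormone with hormone alone. If the genes rise only in the combination, you have a candidate potentiator, which you confirm by measuring tyrosinase activity and melanin under those conditions. You can also put the keratinocytes back, in a co-culture.

The evidence here is slim, and I can't promise that sesame will respond. But run those wells before you call it inactive.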